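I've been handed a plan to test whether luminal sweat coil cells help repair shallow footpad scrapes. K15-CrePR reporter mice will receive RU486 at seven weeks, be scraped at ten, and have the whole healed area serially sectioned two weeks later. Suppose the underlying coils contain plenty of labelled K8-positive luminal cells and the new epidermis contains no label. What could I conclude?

I'm relying on one marker, which might also select other cells at this age and lend their achievements to mine. Astrocyte-sorting beads similarly collect myelin-lineage cells, probably via a shared antigen. K15-CrePR seems luminal-selective on postnatal days 5–9 but can mark myoepithelium in adults. Labs report differing results, so anyone assigning labelled progeny to one layer should check.

But that error needs labelled progeny to misassign, and I would have none. Marking extra cells could add label to the epidermis, and could never remove it. So I'll keep the adult induction and run the plan unchanged. With that result, I could conclude that the labelled luminal cells made no detectable contribution to the healed epidermis at two weeks, whether or not their myoepithelial neighbours were marked too.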